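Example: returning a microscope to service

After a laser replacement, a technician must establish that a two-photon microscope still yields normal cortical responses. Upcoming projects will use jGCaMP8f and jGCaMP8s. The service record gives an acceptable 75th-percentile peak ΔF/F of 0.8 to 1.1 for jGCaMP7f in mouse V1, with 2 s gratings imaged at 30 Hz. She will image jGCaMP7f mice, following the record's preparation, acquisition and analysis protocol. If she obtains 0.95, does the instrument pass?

The usual approach is to compare new amplitudes with a stored range, which misleads when the indicator has changed. In lightly anaesthetized mouse V1 at 30 Hz, jGCaMP8f gives smaller grating peaks than jGCaMP7f and jGCaMP8s gives larger ones, although both respond more strongly to single spikes.

Here, the test animals and the stored range both use 7f, with the same stimulus, frame rate and analysis. No difference between indicators enters the comparison. Since 0.95 lies within the range, the technician should pass the microscope and return it to service.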